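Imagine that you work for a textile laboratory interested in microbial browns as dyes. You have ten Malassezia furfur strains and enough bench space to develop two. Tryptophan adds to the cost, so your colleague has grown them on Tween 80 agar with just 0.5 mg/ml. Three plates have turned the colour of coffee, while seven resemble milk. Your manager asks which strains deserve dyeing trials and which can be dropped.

Drop nothing yet. At this dose, Tween 80 agar can disguise a good producer as a poor one. Strains differ in their response to the medium, and colour is greatest when tryptophan provides nitrogen while another ingredient provides carbon. Sulfate or sulfide helps too, though cysteine and methionine do not.

First, and most important, change the base. Per litre, peptone-free mDixon needs 36 g malt extract, 10 g desiccated ox bile, 10 ml Tween 40 and 2 ml glycerol. The alternative needs 15 g glucose, 1 g KH2PO4, 0.5 g KCl, 0.5 g MgSO4, 4 ml Tween 60, 1 ml Tween 20 and 4 g ox bile. Set either with 20 g agar, and leave out peptone and ammonium. Start with mDixon unless you want to adjust single nutrients.

Second, grow every strain at 30 °C with 0, 0.1, 0.25 and 0.5 mg/ml L-tryptophan. Keep sterile plates too, because malt and bile are coloured. Take pictures on days 4 and 8, judge both colony and halo against that strain's zero plate, and rank where darkening has not levelled off.

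Third, put the milky strains on whichever base you did not use, allowing about ten days. If one browns, the recipe was holding it back, and it remains a candidate.

Fourth, track your shortlist in broth for a week. Calculate the OD400 of cell-free supernatant minus the blank, divided by culture OD600, so that heavy growth does not pass for high output per cell.

Fifth, check cultures with and without tryptophan by LC-MS. Write a strain off as a low producer only when it grows as well as the others, stays pale on both bases and makes little of the compounds you want.

The support for these media is limited, and neither is proven better, so compare them yourselves. Tween 80 agar can still serve for preparing metabolites at a much higher dose, such as 5 mg/ml.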